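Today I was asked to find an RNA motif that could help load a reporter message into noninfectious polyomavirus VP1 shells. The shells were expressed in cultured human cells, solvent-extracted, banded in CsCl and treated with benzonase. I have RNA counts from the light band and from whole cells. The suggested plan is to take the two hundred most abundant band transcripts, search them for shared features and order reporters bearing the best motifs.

First I must get sequencing from the light band's position in gradients of cells that make no VP1. I will request three paired preparations, with equal cell numbers and identical handling throughout. Cellular RNA can reach that position and withstand benzonase without shells, so a motif learned from the present ranking might merely mark RNA that survives purification. Dividing by whole-cell counts won't fix this, because that RNA never went through the gradient.

I will build the input set by testing shell against mock fractions in edgeR. My starting filters are counts per million (CPM) above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean shell log2 CPM above 0.5. If mock replicates yield hits against each other, I will tighten them.

Total RNA from both cultures will then help me assess induction and choose comparison transcripts of similar abundance. The surviving set may be too small for a motif search, and I will say so if it is. Reporter orders can wait for RT-qPCR and nuclease tests on intact and disrupted fractions, including the mock.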